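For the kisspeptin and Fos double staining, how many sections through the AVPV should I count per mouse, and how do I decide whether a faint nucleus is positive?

Count three or four anatomically matched sections per mouse, on both sides of the ventricle. With 30 µm coronal sections in a one-in-three series, that covers the AVPV and its immediate continuation, roughly 0.6 to 0.2 mm anterior to bregma. Many kisspeptin cells lie further back in the periventricular nucleus, so if you want the whole RP3V, take two sections each from the AVPV and the rostral and caudal periventricular levels. I would aim for at least 50 kisspeptin cells per female, staining another series if you fall short.

Call a faint nucleus positive only if it passes a rule fixed before you see the group labels:

- The signal should be round or oval and match a DAPI nucleus, or fill the nuclear space if you are using nickel DAB.
- Kisspeptin cytoplasm should surround it in the same focal plane. Check individual optical slices or focus through at 40x, because projections create false overlaps.
- Its intensity should exceed a set threshold. A reasonable starting point is the mean plus three standard deviations of about 20 clearly negative nuclei nearby, using optical density for DAB. Anything still doubtful is negative.

There is no universal cutoff, so try yours on a mouse killed during the LH surge and on a morning or diestrous control. You would typically expect about 30 to 60 percent of kisspeptin cells to express Fos during a surge, and very few in the control. Keep imaging settings constant, spread the groups across staining runs, and count blind.

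Report the percentage of kisspeptin cells containing Fos, pooled to give one value per mouse, alongside kisspeptin cells per section. As you count, record nuclei as strong, faint or negative. You can then run the comparison with and without the faint ones and show whether the conclusion depends on them, without recounting.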